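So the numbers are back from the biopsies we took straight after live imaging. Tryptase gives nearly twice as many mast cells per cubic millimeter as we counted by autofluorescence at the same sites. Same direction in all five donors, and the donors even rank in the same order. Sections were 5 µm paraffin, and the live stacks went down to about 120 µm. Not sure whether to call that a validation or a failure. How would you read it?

I'd call it encouraging support for a relative measure, with absolute density still unvalidated. Five donors matching in rank would happen by chance once in 120 times, and the twofold gap could come entirely from the histology. Check these in order:

1. Thin sections overcount, because one cell appears in several. If you divided profiles by section volume, apply the Abercrombie factor, thickness divided by thickness plus object height. That is about one half for 5 µm nuclei, or one third for 10 µm cells. A disector on adjacent sections is better still.
2. The volumes may differ. Your 120 µm includes epidermis, so use only dermis in both denominators, over the same depth below the junction.
3. Excision and processing shrink tissue. Just 10% in each dimension raises density by 37%.
4. Live imaging misses dim cells and those against elastin. If live density falls with depth while tryptase density doesn't, restrict counting to the shallower band. Even there you may miss long-lifetime mast cells, which at 760 nm tend to be much dimmer in living skin than short-lifetime ones, however bright they look in culture. To check, image a few fields at your usual settings, then with about three times the exposure and a lower detection threshold. If the long-lifetime share rises, you were undercounting them.

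Do the first correction today, then plot each donor's ratio after all the adjustments. A steady remaining shortfall can be reported as provisional detection efficiency. If live counts end up higher, suspect that you included macrophages, and stain spare sections for CD163. Either way, matching densities won't prove the identity of individual cells, which needs images registered to horizontal sections.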